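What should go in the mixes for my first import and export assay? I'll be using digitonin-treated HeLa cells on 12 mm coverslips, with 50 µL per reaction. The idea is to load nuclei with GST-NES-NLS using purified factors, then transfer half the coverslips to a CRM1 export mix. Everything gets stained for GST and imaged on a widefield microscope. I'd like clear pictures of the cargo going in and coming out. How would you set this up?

Plan on 0.01% Triton X-100 in both mixes. For a 50 µL reaction, that is 1 µL of a 0.5% stock.

Cytoplasmic background can obscure both loading and export, and this trace of detergent lowers it, probably by reducing non-specific binding of cargo to cytoplasmic remnants. People tend to exclude Triton for fear of opening the nuclei. It does let antibodies in at 0.25%, but at 0.01% nuclei keep them out and still accumulate cargo.

1. Permeabilize and wash as normal. Load with 1 µM cargo, your factors and an energy supply for 60 minutes at room temperature, the conditions under which this is known to help.

2. On the first run, make three versions of the mix, containing no blocker, 1% BSA or 0.01% Triton. Weigh out BSA for 10 mg/mL, and don't assume 0.1% will serve.

3. Fix the import coverslips. Wash the others and move them into export mix with the matching additive, then fix those when export is finished.

4. Stain for GST with your normal permeabilization step and use one exposure throughout. In the loaded cells, success means weaker cytoplasm with equally strong nuclei. Some haze may remain, and Triton looks only slightly better than BSA.

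5. Carry spare coverslips through both incubations and stain for PARP with no detergent in the staining procedure. The 0.01% nuclei should stay dark. Include a 0.25% Triton control, which should stain, to show that the antibody works.

6. Add a fluorescent cargo-sized dextran to unfixed cells after the same incubations, since a nucleus could exclude antibodies yet admit something smaller. If it leaks in only with Triton, cut the dose or fall back on BSA.

You can drop the detergent if your plain samples are already clean or it brings no improvement. If it reduces the haze and the nuclei pass both checks, use it for import and export from then on.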